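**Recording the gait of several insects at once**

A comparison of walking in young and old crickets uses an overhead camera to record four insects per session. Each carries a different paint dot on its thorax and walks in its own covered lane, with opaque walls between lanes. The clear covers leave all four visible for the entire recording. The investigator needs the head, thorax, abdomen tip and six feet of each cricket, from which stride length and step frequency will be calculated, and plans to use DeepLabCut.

The choice of project depends first on whether bodies overlap in the image. Multi-animal DeepLabCut detects landmarks, assembles them into animals and links the animals across frames. When individuals pile together, it can discard points and exchange identities, and further labeling does little to help. A fixed, visibly marked group may then be better served by a single-animal project with separate body part names for each individual.

Here every cricket has its own lane. No leg can cross a neighbor's body, so that source of error is absent and the ordinary multi-animal project is appropriate.

1. Create the project with `multianimal=True`, listing four individuals and nine shared body parts.
2. Extract frames from both age groups, covering all lanes, both walking directions and different phases of the stride.
3. Label the visible landmarks on every cricket in each frame. Reserve some recordings for testing.
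4. Train the network and inspect its detections, paying particular attention to the feet, which are small and move quickly.
5. Analyze the videos and stitch the tracklets into four tracks. Assign each track to a cricket by its lane, and confirm that it stays there.
6. Hand-label frames from the reserved recordings. Count a prediction as correct when it belongs to the right insect and landmark and lies within a tolerance much smaller than a stride. Divide the correct points by all hand-labeled points, so that omissions lower the score.
7. Review sudden jumps, implausible body lengths and confusion between left and right feet. If a posture is poorly represented in training, add examples and retrain.
8. Convert pixels to millimeters with a scale filmed at floor level.

Stride length is then the distance between successive placements of the same foot, and step frequency is the number of that foot's cycles per second of walking. Summarize both for each cricket before comparing ages.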